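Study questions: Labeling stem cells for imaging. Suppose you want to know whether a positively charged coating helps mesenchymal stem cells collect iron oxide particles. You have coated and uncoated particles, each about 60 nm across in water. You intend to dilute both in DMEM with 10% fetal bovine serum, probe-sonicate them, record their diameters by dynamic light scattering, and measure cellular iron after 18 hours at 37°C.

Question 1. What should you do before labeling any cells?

Split a fresh suspension of each particle type in the labeling medium, vortex one half, and probe-sonicate the other. Measure both immediately by light scattering, at the concentration you intend to prepare. Also measure particle-free medium given each treatment, because serum proteins contribute small peaks of their own. A good dispersion has one main peak near the expected diameter and a polydispersity index, which describes the spread of sizes, of about 0.2 or less. Adsorbed protein can make single particles read somewhat large.

Question 2. Why isn't sonicating both types enough to make the comparison fair?

The same treatment can leave different particles in different states. In RPMI 1640 with 5% fetal bovine serum, cup-horn sonication aggregates Magsphere's roughly 50 nm aminated polystyrene beads, while its plain and carboxylated beads remain mostly single. Vortexing leaves those aminated beads mostly single too. Whether coated iron oxide responds that way to a probe in DMEM is unsettled. If it does, you would be comparing clumps with single particles and crediting any difference in cellular iron directly to the coating. Simply dropping sonication is no safer, because clumps already in the stock could survive.

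Question 3. How do the readings decide the protocol?

If only the sonicated half broadens or gains larger peaks, leave sonication out. If both halves look good, vortex, since that is gentler. If sonication gives the better dispersion, retain it. If neither looks good, examine the stock, medium and concentration before using any cells.

Confirm by electron microscopy that the chosen preparation contains mostly separate particles. Then repeat the light scattering after 18 hours at 37°C, and take any drift into account when interpreting the iron values. Label the cells using the gentlest successful treatment for each particle type, even if the two treatments differ.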